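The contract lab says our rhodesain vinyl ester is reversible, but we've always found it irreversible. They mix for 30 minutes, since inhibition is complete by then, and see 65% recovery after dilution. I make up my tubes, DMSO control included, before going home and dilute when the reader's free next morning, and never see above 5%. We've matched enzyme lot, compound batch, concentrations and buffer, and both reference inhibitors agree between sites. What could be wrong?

Probably neither result is wrong. They incubate for 30 minutes and you incubate overnight, and complete inhibition at 30 minutes only shows that the active site is occupied. Your vinyl ester most likely forms a reversible complex quickly, then becomes permanently attached over hours. If 35% is locked in at 30 minutes, the half-time is roughly 50 minutes, which would leave essentially nothing to recover by morning. Reference inhibitors that are purely reversible or rapidly irreversible would agree under both protocols.

Test this by diluting aliquots from one mixture after 10 and 30 minutes, 1, 2 and 4 hours, and overnight. Use inhibitor at about ten times its 30 minute IC50, dilute 100-fold into substrate, and compare final slopes with a DMSO control of the same age. I would expect you to reproduce their result at 30 minutes and yours by morning. Ask them to add an overnight sample, and use the same read length at both sites. At saturating inhibitor, the decay in recoverable activity estimates kinact.

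The next possibility is that the compound changes overnight. Ester hydrolysis, in buffer or by rhodesain itself, could give an acid that binds much more tightly and only looks irreversible. Check the overnight mixture by LC-MS, with and without enzyme, and test any product directly. Also look at your raw DMSO rates. That control accounts for ordinary enzyme decay, but if little activity survives the night, the percentage is unreliable and you should rely on the shorter incubations.

For confirmation, run denaturing intact MS at 30 minutes and overnight. An adduct that grows as recovery falls supports slow covalent inactivation, and its mass shows whether the ester survived. If MS is unavailable, desalt the overnight sample and follow activity for several hours to catch slow release.

If the time course behaves as expected, report the compound as a slowly irreversible inhibitor with a reversible first step, and write the incubation time into both protocols.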